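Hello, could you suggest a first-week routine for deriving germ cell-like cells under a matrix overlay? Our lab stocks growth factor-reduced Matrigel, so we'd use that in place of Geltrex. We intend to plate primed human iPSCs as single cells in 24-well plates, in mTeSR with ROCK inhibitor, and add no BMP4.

The thing to pin down is how long the cells sit before their surroundings change. When a fate decision comes soon after plating, even an ordinary settling period can become part of the instruction.

With Geltrex, it does, by an unknown route. A 4% overlay about 2 hours after seeding produces both germ cell-like and amnion-like cells, while one at 24 hours produces epiblast-like or amniotic cysts lacking germ cell-like cells. Matrigel is similar enough that I'd suspect the same, and a next-day start might wrongly convince you that it is no substitute.

Seed coated wells at 30,000 cells/cm². Two hours later, change to cold-mixed 4% Matrigel in mTeSR, keeping 10 µM Y-27632 in this first overlay. Drop the inhibitor 24 hours after seeding and replace the overlay every day. Because the matrix is new, include wells first overlaid at 12 and 24 hours, and let day 3 counts of TFAP2C/SOX17/NANOG-positive cells decide between them.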